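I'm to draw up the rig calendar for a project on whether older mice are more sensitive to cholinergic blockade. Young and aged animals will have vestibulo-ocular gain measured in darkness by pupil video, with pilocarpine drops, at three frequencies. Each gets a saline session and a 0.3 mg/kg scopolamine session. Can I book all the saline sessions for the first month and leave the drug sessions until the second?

That calendar would commit us to a method before it met the condition most likely to defeat it, since our treatment blocks the receptor on which a preparatory step depends. Such a conflict stays invisible throughout the controls, and fixing it afterwards makes those controls obsolete.

Pilocarpine would serve us well for a month. Then scopolamine would shut it out of the sphincter's muscarinic receptors, and the pupils would stay too big for reliable tracking. If we changed the drops at that point, any sedation they caused would lower gain and inflate the apparent scopolamine effect, perhaps unequally with age.

So the first booking must be a pilot under scopolamine, in darkness, at both ages. I'll add brimonidine 0.2%/timolol 0.5% to the pilocarpine to lessen the adrenergic drive to the dilator, an approach backed by reported experience. My provisional timing is 1–2 μL at injection, pilocarpine at five minutes and recording at about twenty, finishing by ninety. Once the dose is settled, I'll counterbalance saline and drug sessions across both months, with the same two drops in every session for young and old alike.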